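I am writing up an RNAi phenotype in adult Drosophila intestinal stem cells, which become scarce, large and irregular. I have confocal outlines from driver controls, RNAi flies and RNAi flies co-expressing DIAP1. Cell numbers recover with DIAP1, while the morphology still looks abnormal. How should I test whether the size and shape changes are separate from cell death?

You need a fourth, age-matched genotype expressing only DIAP1. This protein can enlarge stem cells unaided, and large cells tend to be more convoluted whatever their genotype, so your rescue construct could be producing the remaining abnormality.

Claim persistent enlargement only if RNAi plus DIAP1 exceeds that new baseline. For shape, calculate 4π × area/perimeter² within an area range where the genotypes have similar sizes, and compare gut medians. If both RNAi groups are similarly deformed there, and more so than DIAP1 alone, apoptosis is probably not the main cause.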